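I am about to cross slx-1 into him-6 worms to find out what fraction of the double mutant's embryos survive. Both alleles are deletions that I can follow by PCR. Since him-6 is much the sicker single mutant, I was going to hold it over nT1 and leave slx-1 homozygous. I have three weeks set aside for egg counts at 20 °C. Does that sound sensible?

Balance the other locus: make slx-1/hT2; him-6, using GFP-marked hT2. Doubles descended from nT1 stocks give dead broods even though they have lost the balancer, whereas the hT2 route gives roughly 15–20% viability. Your design could make a partial defect look absolute.

Outcross at least four times first, and freeze the finished stock promptly, since him-6 lets mutations accumulate. Single out non-green L4s from green mothers and score the proportion of their eggs that hatch. Avoid later generations, which vary. Compare your value with the product of the single-mutant viabilities, about 0.84 × 0.43 = 0.36. Falling well below that indicates a synthetic interaction.

On separate plates, try to maintain an unbalanced line for several generations, confirming it by PCR. Then repeat with another allele to guard against a hidden suppressor. Should you get no larvae, derive the double by another route before calling it lethal.

Nobody knows why the routes differ, and strain background has not been fully excluded, so state your balancer with the result.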